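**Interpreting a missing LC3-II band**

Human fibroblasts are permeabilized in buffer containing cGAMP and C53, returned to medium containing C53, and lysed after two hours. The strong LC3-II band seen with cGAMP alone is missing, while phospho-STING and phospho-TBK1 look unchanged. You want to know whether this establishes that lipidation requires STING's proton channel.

**Possible cause:** Early C53 can divert STING into pre-Golgi puncta. Both proteins still become phosphorylated, so this blot cannot distinguish blocked trafficking from blocked proton flow.

**Remedy:** Leave C53 out of the permeabilization buffer and recovery medium. Introduce it once staining shows maximal STING at the Golgi but no LC3 puncta, usually at 30–60 minutes in fibroblasts. Keep the two-hour lysis.

**Check:** Attribute the loss to the channel only if confocal images show STING reaching and then clearing GM130-positive stacks. Experience elsewhere is mixed, so inspect both schedules.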